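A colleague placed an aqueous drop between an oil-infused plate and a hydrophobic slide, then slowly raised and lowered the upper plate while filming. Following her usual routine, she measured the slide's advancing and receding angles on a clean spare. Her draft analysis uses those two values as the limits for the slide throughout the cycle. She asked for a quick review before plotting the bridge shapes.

The clean spare may mislead you. Oil can cross the bridge and form a pinning ridge on the slide instead of lubricating it. The infused end then does nearly all the sliding, while the slide's angle sweeps roughly twice its dry range without advancing or receding plateaus. Measure angle and radius at each end, frame by frame, and use those values. Because the ridge is inferred from limited evidence, confirm transfer with dyed oil and check whether a sessile drop's angle range widens once oil reaches the slide.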